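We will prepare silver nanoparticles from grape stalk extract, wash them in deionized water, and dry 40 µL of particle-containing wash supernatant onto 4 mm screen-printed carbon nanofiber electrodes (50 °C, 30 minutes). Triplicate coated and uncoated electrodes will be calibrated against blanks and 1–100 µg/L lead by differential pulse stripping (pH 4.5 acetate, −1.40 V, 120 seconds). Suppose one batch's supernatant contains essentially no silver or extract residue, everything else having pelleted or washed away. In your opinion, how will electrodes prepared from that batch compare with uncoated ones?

With no silver or extract residue in it, that supernatant is effectively deionized water, so the question is whether wetting and warming an electrode changes its response to lead.

Drying a droplet could draw nanofibers together by capillary force or alter their wettability, changing the accessible area. To matter, that change would have to survive reimmersion and exceed the ordinary scatter between printed electrodes, roughly 5–10%. That seems unlikely. The layer has already been dried during manufacture, water does not dissolve the usual binders, and 50 °C is too mild to oxidize the carbon appreciably. Both sets are also wetted in acetate and held at −1.40 V before every scan, which should reduce any small difference in initial wetting.

A 40 µL drop is large for a 4 mm disc and could spread onto the reference and counter electrodes, if they are printed alongside it. That could matter with a real suspension, but clean water leaves practically nothing behind to foul them or shift the reference potential.

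I would expect electrodes from that batch to be indistinguishable from uncoated ones, with the same lead peak position, blank, calibration slope and detection limit within normal electrode variation. Both should respond to lead, since it deposits and strips on bare carbon nanofibers, although the lowest standards may be hard to resolve on either. A lack of enhancement would mean that no particles were delivered and would say nothing about their merit. To test them, resuspend the washed pellet and coat with that.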